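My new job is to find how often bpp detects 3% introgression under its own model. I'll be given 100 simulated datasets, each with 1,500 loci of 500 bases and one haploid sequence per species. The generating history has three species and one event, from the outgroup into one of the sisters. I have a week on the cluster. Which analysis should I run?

A faint signal, three species and single sequences make me wonder about choices that my replicates all share. Uncertainty from such choices stays hidden, as when antibody potency measures consistently within one rabbit cohort but inexplicably differs in the next. In real data, bpp's verdict on a few percent can change when omitted species or other gene-flow events are brought in.

That requires something to have been omitted. These three species and their one event are the entire history, so the triplet already is the complete analysis.

I'll fit the generating model to every dataset, with a uniform prior on introgression probability, and check convergence normally. Then I'll report the fraction with Bayes factors above 100, with a binomial interval, as the power under this model.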